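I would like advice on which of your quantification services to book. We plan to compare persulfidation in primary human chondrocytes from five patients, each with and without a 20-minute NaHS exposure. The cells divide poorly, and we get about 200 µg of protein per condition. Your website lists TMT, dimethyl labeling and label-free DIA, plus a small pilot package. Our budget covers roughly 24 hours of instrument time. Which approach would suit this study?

I recommend TMT, preceded by the pilot, since a 20-minute NaHS exposure may not measurably raise persulfidation. Responses vary between labs, so check in your cells. Your ten samples fit one multiplex, which pools the scarce enriched material and minimizes missing values between patient pairs.

1. Spend about four instrument hours on the pilot, using spare cells with and without NaHS, plus a DTT-reduced negative control and a polysulfide positive control (200 µM Na₂S₄), which modifies thiols directly. If only polysulfide works, test longer NaHS exposures or switch donor before committing patient samples.
2. Block thiols at lysis and process each patient's pair together, reserving 10 µg per sample before enrichment.
3. Allow about 12 hours for six fractions of the enriched pool and four for the reserved inputs, leaving four for repeats.
4. Normalize using the inputs, since equalizing enriched totals could erase a global increase, and analyze by patient pair.

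DIA is better if you expect to add patients later. Dimethyl labeling suits pairs, but would give more missing values across patients.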